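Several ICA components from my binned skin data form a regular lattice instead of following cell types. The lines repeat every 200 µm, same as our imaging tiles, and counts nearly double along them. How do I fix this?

Your transcripts are probably being counted twice where tiles overlap, which would explain both the spacing and the near doubling.

Plot the raw spots across one seam, colored by tile, and look for these patterns:

- If both tiles contribute nearly coincident spots of the same gene, the overlap wasn't deduplicated. Cut each overlap at its midline and keep only each tile's own side, which also handles corners.
- If matching spots are consistently offset, or nuclei look doubled, stitching is also off. Check the pixel size, register the tiles using DAPI, transform the spot coordinates and then trim.
- If the excess spots have no partners, check for false calls at tile edges. Blank barcodes should rise there too, and flat-field correction with stricter decoding should help.

Then rebin, renormalize and rerun ICA. Plot mean counts against x and y position modulo 200 µm, where the seam peaks should now be gone. Avoid merging nearby spots across the whole section, since that removes real copies of abundant keratin transcripts.

If you can't recover tile identities, mask the seam bins and refit. Simply dropping the lattice components is fine for a first look, but can leave bias in the others.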